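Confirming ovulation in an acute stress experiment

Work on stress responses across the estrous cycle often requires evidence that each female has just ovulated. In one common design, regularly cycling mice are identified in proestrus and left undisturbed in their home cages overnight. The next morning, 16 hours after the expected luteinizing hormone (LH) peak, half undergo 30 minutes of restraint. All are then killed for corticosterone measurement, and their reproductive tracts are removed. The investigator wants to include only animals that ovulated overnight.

An ampullary count can mislead when stress or another treatment on proestrus has had the opportunity to advance ovulation. Oocytes released early may pass beyond the ampulla by morning, and the entire oviduct must then be searched before ovulation is scored as absent. In this design, restraint begins hours after ovulation is due and only half an hour before collection. It cannot have changed when the oocytes were released. The standard examination of the ampulla is therefore appropriate for both groups.

1. Take the blood for corticosterone first, keeping handling brief and consistent. Alternate between restrained and control animals so that collection times are comparable and fall about 16 to 17 hours after the expected peak.
2. Dissect out each oviduct with its ovary and a short length of uterine horn. Hold the tissue by the uterus to avoid crushing the ampulla.
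3. Place the tissue in buffered saline under a dissecting microscope. Check that unrestrained controls show the expected swollen, translucent ampullae with cumulus masses inside, which confirms that the collection time suits the colony.
4. Puncture each ampulla with a fine needle and let the contents flow out. Count the cumulus-enclosed oocytes, add the two sides together, and note any tissue damaged during removal.
5. Include mice with ampullary oocytes as having ovulated overnight. Exclude those with two intact, empty ampullae as lacking evidence of ovulation on the expected night, and report the number excluded from each group.

A vaginal smear is useful for scheduling but does not replace the count, because cornification follows estradiol exposure whether or not follicles rupture. Once eligibility has been settled from the ampullae, compare corticosterone between restrained and control mice as planned.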